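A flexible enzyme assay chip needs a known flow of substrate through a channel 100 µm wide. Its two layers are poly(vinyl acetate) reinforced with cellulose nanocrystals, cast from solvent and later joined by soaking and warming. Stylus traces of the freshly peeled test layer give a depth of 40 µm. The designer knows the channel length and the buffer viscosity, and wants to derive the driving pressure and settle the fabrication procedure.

Press each dried layer on its casting support, between PTFE sheets at 90 °C for one hour, and calculate from the height left after bonding. The reason follows from how the depth arises.

Casting copies the ridge, so the stylus reports nearly the mold height, h₀. Soaking then softens the walls, and warm bonding deforms them. The finished height is h = fh₀, with f roughly 0.25–0.5 for unpressed film. Here that leaves 10–20 µm.

For viscosity μ, length L, flow rate Q and width w,

ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)].

Substituting 20 µm for 40 µm multiplies the pressure by 8 × 0.748/0.874, or about seven. The estimate is rough for distorted channels, but it shows why preserving height comes first.

Pressing before demolding sacrifices a little initial depth and keeps f much higher, possibly by densifying the film. Use the lowest pressure that lets samples survive sealing, then section them to obtain h. These retention figures apply to 15% nanocrystals by weight, so remeasure for other loadings. For an implanted version, also narrow w to about 50 µm, because wider wet roofs can stick to the floor despite pressing.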